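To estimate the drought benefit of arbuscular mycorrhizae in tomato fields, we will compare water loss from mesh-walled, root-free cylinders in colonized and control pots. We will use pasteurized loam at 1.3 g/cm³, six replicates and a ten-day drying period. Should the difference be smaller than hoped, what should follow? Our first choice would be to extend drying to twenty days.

A longer drought might enlarge the difference for the wrong reason. The measurement depends on flow through an artificial wall, and when a wall holds back the control, overcoming it looks like a benefit. Further drying could strand water in your control cylinders and make the fungus seem valuable to tomatoes that will never meet such a wall.

Loam can lose hydraulic contact with mesh as it dries, probably by shrinking, and hyphae may simply reconnect it. The next experiment should measure that loss. Evaporate water from saturated, fungus-free cores at 1.3 g/cm³, with and without mesh at mid-height, recording weights and potentials on either side. With a retention curve, predict cylinder moisture for both cases from the surrounding soil's moisture, flagging anything beyond tensiometer range. Controls should agree with the mesh case. Claim additional depletion only where colonized cylinders are drier than the mesh-free case.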